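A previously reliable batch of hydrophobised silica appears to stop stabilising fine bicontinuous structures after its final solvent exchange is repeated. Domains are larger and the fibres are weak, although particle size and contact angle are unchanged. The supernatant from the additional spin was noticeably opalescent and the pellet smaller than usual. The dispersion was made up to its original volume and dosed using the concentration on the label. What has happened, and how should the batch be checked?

The extra spin most likely discarded silica with the opalescent supernatant. Restoring the original volume left the dispersion weaker than its label, and fewer particles stabilise less interface, giving larger domains and weaker fibres.

Redisperse thoroughly, then dry duplicate weighed aliquots of about 0.5 g to constant mass, letting the solvent evaporate in a hood before heating to 110 °C. Dose by the measured solids content, concentrating the stock if necessary to preserve the precursor's solvent ratio. One run at the correct loading should confirm the diagnosis. If it remains coarse, check for solvent carried over from the exchange.

Any saved supernatant can be spun harder or longer to recover the silica. In future, keep it until it spins clear, and remeasure solids after every exchange.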